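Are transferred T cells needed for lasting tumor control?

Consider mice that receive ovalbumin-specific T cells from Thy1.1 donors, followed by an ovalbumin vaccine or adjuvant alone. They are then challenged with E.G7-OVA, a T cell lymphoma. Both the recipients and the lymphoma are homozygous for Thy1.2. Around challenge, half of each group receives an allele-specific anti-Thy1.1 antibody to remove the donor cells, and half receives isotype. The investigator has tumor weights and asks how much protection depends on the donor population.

The decisive detail is that the lymphoma carries a different Thy1 allele from the one the antibody recognizes. Depletion becomes ambiguous when a tumor shares the target, as tumors even of unrelated lineages sometimes do. The antibody may then restrain growth while removing protective lymphocytes, making those lymphocytes seem unimportant. An experiment using anti-Thy1.2 would call for staining the challenge cells and, if they were positive, a design that spared them. This tumor cannot express Thy1.1, so the conventional analysis applies.

First confirm that the donor cells were removed and that depleted mice given only adjuvant grew tumors well above the detection limit. Next, take the logarithm of each weight and average within groups. Define protection as the adjuvant mean minus the vaccine mean, separately for each antibody. The donor contribution is protection with isotype minus protection with anti-Thy1.1.

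A clearly positive value shows that donor cells contribute. A value near zero, with a narrow confidence interval, indicates that protection survives their removal at challenge.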